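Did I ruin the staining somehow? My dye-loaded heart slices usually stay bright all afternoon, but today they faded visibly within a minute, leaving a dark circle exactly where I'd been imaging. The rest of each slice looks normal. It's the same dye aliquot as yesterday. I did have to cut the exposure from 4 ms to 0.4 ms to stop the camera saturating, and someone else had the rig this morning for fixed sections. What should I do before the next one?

Your staining is almost certainly fine. The dark circle is photobleaching, and needing a tenth of the exposure suggests about ten times more light is hitting the slice. Shortening the exposure protects only the camera.

Most likely, this morning's user removed a neutral density filter or turned up the lamp. Check those, then the aperture diaphragm and filter cube. With the usual gain and binning, reduce the light until 4 ms gives yesterday's counts on an unbleached area. A 1.0 OD filter cuts it tenfold.

Test on the spoiled slice, shuttering between recordings. If it holds for a minute, carry on with a fresh one, since the bleached patch may also be photodamaged. Then measure the power at the sample and tape the settings to the rig.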